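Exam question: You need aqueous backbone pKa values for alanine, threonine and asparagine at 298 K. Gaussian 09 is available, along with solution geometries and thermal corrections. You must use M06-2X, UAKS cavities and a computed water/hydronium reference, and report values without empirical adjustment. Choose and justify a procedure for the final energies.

Model answer: The task compares charge states within a model that divides space sharply into solute and solvent. Some electron density always crosses such a divide. If the amount changes during a reaction, imperfect accounting can bias the reaction energy, and nothing fitted is there to absorb it.

Here the anions and zwitterions lose the most density. Probably because of how it treats this, the customary IEF-PCM tends to give values that are too high, making the groups seem weaker acids than they are.

I would choose D-PCM with explicit escaped-charge compensation, which improves root-mean-square error by about 0.5–1 unit. Uncompensated D-PCM offers no such benefit. For all species I would run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. After adding thermal corrections, I would take pKa = ΔG/1.364 − 1.74 for proton transfer to water, with ΔG in kcal/mol and all species at 1 M.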